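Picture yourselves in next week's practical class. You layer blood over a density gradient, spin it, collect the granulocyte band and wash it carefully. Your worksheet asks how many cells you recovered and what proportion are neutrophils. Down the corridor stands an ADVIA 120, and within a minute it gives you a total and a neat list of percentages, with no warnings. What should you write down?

Write down the total from the baso channel, and leave those percentages alone. This machine recognises neutrophils by their myeloperoxidase, and your separation, however careful, made them release some. The paler cells slip into the monocyte gate, so a good preparation looks contaminated. The baso channel examines nuclei and is unaffected. To learn what you collected, count a stained cytospin or run flow cytometry with lineage markers, then multiply each fraction by your total. Nobody can hand you a dependable correction factor, so set your slide beside the printout and compare them yourselves.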